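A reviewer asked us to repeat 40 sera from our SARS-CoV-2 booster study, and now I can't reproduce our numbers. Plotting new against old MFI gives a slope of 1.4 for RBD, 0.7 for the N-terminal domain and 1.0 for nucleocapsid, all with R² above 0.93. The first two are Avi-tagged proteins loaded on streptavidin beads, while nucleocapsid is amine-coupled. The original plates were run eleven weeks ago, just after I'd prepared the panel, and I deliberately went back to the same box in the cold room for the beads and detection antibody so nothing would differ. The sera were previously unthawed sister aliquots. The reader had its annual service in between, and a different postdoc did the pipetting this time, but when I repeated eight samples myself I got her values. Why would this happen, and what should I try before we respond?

The streptavidin-loaded beads have probably changed during their eleven weeks in the cold room. Less stable antigens, especially biotinylated ones, can drift up or down at 4°C, so about a month is a sensible working limit. Unchanged nucleocapsid argues against the reader, sera or detection antibody, and your own repeat clears the pipetting.

Structural change could expose epitopes on RBD, while unfolding or antigen loss could lower NTD. If the beads were stored pooled, antigen may also have dissociated and rebound on other regions, since Avi-tagged proteins are held by a single biotin. High R² doesn't exclude this, because RBD and NTD responses tend to correlate.

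Load fresh beads from frozen aliquots of the original proteins, block with free biotin, wash well and combine just before use. Run old and fresh beads side by side with eight to twelve sera spanning the range. Add RBD-specific and NTD-specific monoclonals in separate wells. Signal on the wrong old region demonstrates transfer, while altered signal only on the correct region points to antigen ageing or loss.

If the beads are magnetic, freeze the spare new ones on the day you load them, in single-use aliquots at -80°C, ready for any further repeats. They generally tolerate one freeze-thaw in ordinary storage buffer, but confirm this for your antigens by comparing thawed and unfrozen beads the next day.

If fresh beads restore the original values, repeat all 40 with them and tell the reviewer about the storage effect. Your original data, collected on fresh beads, are the more credible set. If they don't, check the loading conditions and confirm the result by single-antigen ELISA with a shared reference serum. Avoid simply dividing by the slopes, since that could conceal altered specificity.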